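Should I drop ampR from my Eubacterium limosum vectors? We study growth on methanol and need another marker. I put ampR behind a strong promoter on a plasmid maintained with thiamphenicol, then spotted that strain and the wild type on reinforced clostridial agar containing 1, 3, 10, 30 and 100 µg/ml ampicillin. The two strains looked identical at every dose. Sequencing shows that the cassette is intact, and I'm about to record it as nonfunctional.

Try carbenicillin and broth first, because ampR can fail on ampicillin agar in this species and still be usable. Plate both strains on 5, 10, 15, 20, 25 and 35 µg/ml carbenicillin. Expect only the marked strain to grow at roughly 15–25 µg/ml, which your jump from 10 to 30 would skip. Titrate each drug separately in liquid too. The evidence for that range is thin, so verify yours with fresh transformants and a no-DNA control, starting at 20–25 µg/ml. For now, record only that ampicillin on agar failed.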